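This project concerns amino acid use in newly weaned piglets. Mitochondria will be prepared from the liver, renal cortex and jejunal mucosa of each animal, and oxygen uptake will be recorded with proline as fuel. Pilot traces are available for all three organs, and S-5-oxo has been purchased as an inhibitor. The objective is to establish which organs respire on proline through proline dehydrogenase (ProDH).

**Rationale.** Tetrahydro-2-furoic acid (THFA) will be the primary inhibitor. In mouse mitochondria, THFA suppresses proline respiration in both liver and kidney, whereas 10 mM S-5-oxo suppresses it in liver with no evident effect in kidney. Classifying organs by S-5-oxo could therefore produce false negatives. This pattern rests on a single laboratory's work, so both compounds will be validated in every pig tissue.

**Measurements**

1. We will record baseline respiration with 5 mM proline and 2 mM ADP. Glutamate and malate will be excluded because they mask proline's contribution, and succinate because it acts synergistically with proline.
2. Separate chambers will receive THFA or S-5-oxo at 2, 5 and 10 mM, or vehicle, at constant proline. Mouse liver mitochondria will serve as the S-5-oxo positive control.
3. Enzyme assays will use those same doses. We will incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
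4. Reactions will receive half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Absorbance will be read 30 minutes later against a proline-free blank. Product in mM equals A440/(2.58 × path length in cm).
5. We will verify that proline-driven polarization withstands rotenone and atpenin A5 and is lost with myxothiazol.

**Decision rules.** Inhibition will be calculated as 1 − (treated/vehicle) for each animal, organ and assay. Respiration will be classed as ProDH-dependent where THFA reduces both oxygen uptake and product formation and the polarization check passes. A negative S-5-oxo result will not overturn that classification. Where neither compound inhibits the enzyme, the organ will be reported as unresolved.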